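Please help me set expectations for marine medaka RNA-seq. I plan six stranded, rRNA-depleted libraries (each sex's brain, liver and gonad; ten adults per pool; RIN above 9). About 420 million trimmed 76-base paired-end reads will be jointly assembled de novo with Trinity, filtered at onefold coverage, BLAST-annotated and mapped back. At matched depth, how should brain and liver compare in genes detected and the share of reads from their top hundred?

Brain should show more detected genes, and liver should put a much larger share of its reads into its top hundred. Brain contains many cell types with distinct expression programmes, whereas liver is dominated by hepatocytes making apolipoproteins, complement and clotting factors. As rough estimates, the top hundred might take 40 to 70% of mRNA reads in liver and 10 to 25% in brain. Liver from breeding females should be the most skewed, because of vitellogenins and choriogenins.

De novo assembly could distort this, since Trinity splits weakly expressed genes into fragments and the coverage filter drops the rarest. To reverse the ranking, though, it would have to lose thousands of brain genes selectively. You have about 70 million reads per library and one shared reference, which is ample to recover moderately expressed genes from both tissues. Collapsing contigs to annotated genes will change the totals without changing their order.

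The expectation holds in both sexes: brain will yield more genes, probably by a few thousand, and liver will be far more dominated by its top hundred.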